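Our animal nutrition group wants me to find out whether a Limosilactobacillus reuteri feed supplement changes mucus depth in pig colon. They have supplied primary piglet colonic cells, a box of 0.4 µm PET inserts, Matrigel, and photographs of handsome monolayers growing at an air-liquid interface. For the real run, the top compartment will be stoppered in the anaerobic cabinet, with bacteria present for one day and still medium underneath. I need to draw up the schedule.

Most people would seed the supplied inserts, trusting the photographs. But health in air doesn't predict survival under a stopper. Human colonic sheets on that support can turn patchy without apical oxygen and largely die or lift off with even friendly bacteria. I could end up measuring mucus over bare plastic. Just ordering 8 µm inserts won't do, because the cells fail to close into a sheet.

So I'll schedule time to put a collagen film on 8 µm PET. Anchoring takes 5 minutes of plasma, an hour in 5% 3-aminopropyltriethoxysilane, a wash, half an hour in 1% glutaraldehyde, and air-drying. Next I'll set 200 µL of neutral 1 mg/mL collagen I inside a 12 mm ring for half an hour at 37 °C, unmold it, and dry it overnight at 40 °C. Once rinsed, mounted on oxygen-tight inserts, and disinfected, the films get 1% Matrigel.

The evidence is narrow, and I can't assume it transfers to pigs. I'll take both supports through the whole anaerobic and bacterial exposure, then map coverage from edge to edge before trusting any mucus depths.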